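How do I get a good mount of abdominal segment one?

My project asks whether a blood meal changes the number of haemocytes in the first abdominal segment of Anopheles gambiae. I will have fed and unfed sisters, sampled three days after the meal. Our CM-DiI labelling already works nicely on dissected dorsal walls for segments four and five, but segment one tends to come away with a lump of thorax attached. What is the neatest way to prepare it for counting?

Best answer: Leave it attached to the mosquito and look through the dorsal cuticle. That lump is largely flight muscle, which soaks up CM-DiI when torn. However neatly you trim it, you create fluorescent fibres that mask haemocytes and lower your count.

Use a small injection wound, away from segment one, to introduce PBS containing around 75 µM CM-DiI and 0.75 mM Hoechst 33342. After the live female has spent 20 minutes at 27°C, knock her down with cold. Position her belly down on a slide and move the wings to uncover the junction, taking care not to crush the thorax. Count immediately, with identical borders each time, and confirm nuclei wherever they show.

Treat fed and unfed sisters alike, and make sure cells are comparably visible in both, because pigment and depth can still conceal some.

There is no standard multiplier for converting dissected counts. If you want to know the shortfall, open some females after scoring them and subtract each recount from its intact value. Your routine for segments four and five can stay.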